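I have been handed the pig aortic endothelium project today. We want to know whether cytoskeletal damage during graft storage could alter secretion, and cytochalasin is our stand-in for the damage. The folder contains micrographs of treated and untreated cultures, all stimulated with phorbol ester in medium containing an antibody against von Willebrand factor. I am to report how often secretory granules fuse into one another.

I need both groups repeated without antibody, labelling only after fixation. Actin disruption alone can hold granules open for minutes without increasing cumulative fusion, so persistence would not explain a rise. Adding antibody traps cargo and can produce a large increase, probably by stalling clathrin-mediated retrieval. Having it in both groups cannot cancel that interaction. I will score the fraction of fused granules touching another, take treated minus untreated without antibody as the drug's effect, and compare that with the difference with antibody. This also checks whether pig cells behave this way.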